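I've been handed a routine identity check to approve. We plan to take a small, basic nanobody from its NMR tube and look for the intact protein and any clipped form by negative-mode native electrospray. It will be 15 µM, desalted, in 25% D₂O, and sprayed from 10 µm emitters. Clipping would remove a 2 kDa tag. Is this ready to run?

The obvious worry is that partial deuteration will blur the masses, but it can't disguise a 2 kDa difference.

I'm less comfortable assuming that sensitivity will be normal in a liquid left over from another procedure. Leftovers can obstruct the next measurement even when a preparation counts as pure. I remember that bacterial RNA can follow a protein through purification and make its DNA binding look feeble, probably by blocking the site.

What follows our protein is D₂O. At just 25%, it can cost a basic protein roughly tenfold in negative-mode signal-to-noise, well beyond what isotope broadening explains. Sodium adduction is probably responsible, yet desalting doesn't prevent it. The evidence covers few proteins, so I can only suspect it for this one. Still, a minor clipped form could sink into the noise, and I'd pass a degraded batch.

So the plan needs a control first. I'll add an H₂O aliquot at 15 µM with the same emitter size, and collect both polarities for each sample without retuning, in replicate. If D₂O costs far more signal in negative mode and adds sodium peaks, I'll try 1 µm emitters with ammonium acetate. With no complex to preserve, I can also use about 100 V of in-source activation. Since rescue is incomplete, I'll judge clipping from the H₂O spectra.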